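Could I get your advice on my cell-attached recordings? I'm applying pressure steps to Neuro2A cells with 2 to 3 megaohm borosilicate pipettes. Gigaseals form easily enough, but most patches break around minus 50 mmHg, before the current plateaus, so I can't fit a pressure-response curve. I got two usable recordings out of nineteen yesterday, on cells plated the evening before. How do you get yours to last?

Try smaller, lightly fire-polished tips first, around 3 to 4 megaohms. Smaller patches tolerate more suction, although activation also shifts to higher pressures, so keep tip size consistent and reduce time under tension too. Use 200 to 300 ms steps in 10 mmHg increments, 10 seconds apart, holding near minus 60 mV.

Seal with minimal suction and check the pressure zero, since either can prestress the patch. If patches still break, compare cells given 48 hours after plating.

Look at your two good recordings as well. Native Neuro2A currents may not saturate before rupture, so if those were still climbing, report current at a fixed pressure, or overexpress PIEZO1 if your question allows. Only fit a midpoint where there is a plateau.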